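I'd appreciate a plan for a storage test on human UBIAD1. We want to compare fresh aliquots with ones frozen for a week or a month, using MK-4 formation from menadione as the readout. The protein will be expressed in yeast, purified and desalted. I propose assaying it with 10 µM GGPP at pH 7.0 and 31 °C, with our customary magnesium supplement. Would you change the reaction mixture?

I would keep it. The case for leaving magnesium out arises with UBIAD1 in insect-cell microsomes at about 100 nM GGPP, where supplementation lowers MK-4 formation. You will be using purified, desalted enzyme from yeast with 10 µM GGPP. That preparation is stimulated by magnesium, and your pH and temperature are the ones it prefers. Whatever accounts for the difference between the systems, yours is the one in which the supplement helps.

Divide a single purification into equal aliquots, assay some immediately, and freeze the rest. Results with this enzyme differ between labs, so use the fresh run to confirm that you get a clear signal within the linear range. At each storage time, assay replicate aliquots alongside a no-enzyme blank and MK-4 standards. Hold the protein amount, incubation time and salts constant, including sodium, which also stimulates this preparation.

Calculate the percentage of activity retained as 100 × stored rate / fresh rate. Go ahead with your usual magnesium in every tube.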